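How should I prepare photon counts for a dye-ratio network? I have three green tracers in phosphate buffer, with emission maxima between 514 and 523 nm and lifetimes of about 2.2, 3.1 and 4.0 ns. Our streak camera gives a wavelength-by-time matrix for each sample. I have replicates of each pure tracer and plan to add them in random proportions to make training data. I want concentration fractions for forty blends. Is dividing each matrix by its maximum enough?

**Best answer:** Give every wavelength its own divisor, and discard the dim wavelengths. One divisor preserves your tracers' small spectral differences, which the network can learn. Real blends depart slightly from summed references, and those departures get read as composition. A minor tracer can almost disappear while synthetic validation looks excellent.

1. Subtract background, crop each decay from its peak, and divide the references, at matched exposure, by their concentrations to get P_k.
2. Build M = Σ f_k P_k across all compositions, varying the replicates. Mix before normalizing, or the labels will be wrong.
3. Fix one mask that excludes channels whose fitted lifetimes scatter widely between replicates. Rescaling those would amplify noise.
4. Compute X(λ,t) = M(λ,t)/A(λ), where A is a smooth polynomial through that matrix's channel maxima. Every decay now starts near 1, so the network must use decay shape.
5. Flatten X, treating real blends identically.

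The evidence for this default is thin, so pipette some known blends in the same buffer and compare both scalings on them.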